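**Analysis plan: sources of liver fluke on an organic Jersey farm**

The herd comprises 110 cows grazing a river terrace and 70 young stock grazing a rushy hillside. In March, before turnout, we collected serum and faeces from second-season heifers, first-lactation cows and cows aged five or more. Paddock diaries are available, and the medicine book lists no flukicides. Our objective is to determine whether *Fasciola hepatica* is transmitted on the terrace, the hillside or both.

The natural first analysis would attribute the percentage of seropositive old cows to the terrace. We will not do this, because untreated hillside infections could leave even a majority positive years later. A few surviving flukes are enough to maintain antibodies.

We will first assign every cohort its lifetime grazing history, dry periods included. We will then plot ELISA S/P% (100 times the sample's corrected optical density over the positive control's) against age, marking coproantigen and egg results. Modest values that fall with age, alongside scarce eggs, will favour carryover from rearing. Uniformly high values in old cows, with strong coproantigen and several shedders, will favour adult reinfection.

These patterns rest on limited observation and lack a validated boundary, so we will check them in March seronegatives on each pasture. Serology will be repeated at housing and faecal testing in late winter, allowing flukes to mature. Seroconversion will implicate a pasture only where other exposures are excluded. Its absence will indicate low risk for that season alone. Control will include cows if they are acquiring infection.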